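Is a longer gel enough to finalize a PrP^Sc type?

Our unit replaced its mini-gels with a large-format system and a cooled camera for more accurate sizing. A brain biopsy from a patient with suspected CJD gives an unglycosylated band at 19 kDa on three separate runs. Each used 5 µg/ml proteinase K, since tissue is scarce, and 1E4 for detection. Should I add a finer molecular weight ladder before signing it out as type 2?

Spend the remaining tissue on stronger digestion. Your sizing may be perfect, but gentle digestion with 1E4 can produce a real 19 kDa band from type 1 or from protease-sensitive abnormal PrP. Neither resolution nor repetition distinguishes those from type 2. For now, give the size, antibody and conditions, and state that no type has been established.

Incubate equal amounts with 0, 5, 10, 25, 50 and 100 µg/ml enzyme for one hour at 37 °C. Include both known types and non-CJD brain throughout, and add a parallel 3F4 blot. Make the call where the references show their expected 21 and 19 kDa bands and the negative has cleared, typically at 50–100 µg/ml. Those controls also check the threshold in your hands, which matters because observations of this effect are few.

Type 2 is supported when your band withstands those doses and shows with 3F4. Replacement by 21 kDa indicates type 1, and coexistence is worth considering only when both endure. Loss near 25 µg/ml with a blank 3F4 blot calls for investigating protease-sensitive PrP^Sc, for instance by controlled immunohistochemistry and PRNP sequencing.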